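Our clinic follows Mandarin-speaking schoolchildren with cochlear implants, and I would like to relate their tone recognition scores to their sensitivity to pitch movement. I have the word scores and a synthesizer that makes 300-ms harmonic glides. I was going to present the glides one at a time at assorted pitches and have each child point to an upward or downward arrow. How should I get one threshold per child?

Judgments of glide direction partly reflect how high the sound is overall. Assorted pitches make height useless, yet children keep relying on it, so a steep fall from a high start can draw the upward arrow.

Have them compare sounds of equal height. For every trial, choose a lower limit between 100 and 150 Hz and multiply it by 2^(rate × 0.3) for the upper limit. Present a glide across that span in either direction, followed by a repeat and a reversed version in unpredictable order. The child picks the mismatch.

Train at 11 octaves/s, then mix rates halving down to 0.17. Expect thresholds of very roughly 2.5, though evidence is sparse and your pilot should guide the range. Fit separate Weibull curves over log rate for rising and falling targets, allowing low plateaus with a lapse prior of 0 ± 30%. Take the rate where z(P_rising) + z(P_falling) reaches 0.77, using inverse-normal scores of fitted accuracy. Stricter criteria sit too near the plateau.

If naming direction matters for your tone question, keep the arrows and this low criterion, but inspect each direction's accuracy against pitch and rate.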